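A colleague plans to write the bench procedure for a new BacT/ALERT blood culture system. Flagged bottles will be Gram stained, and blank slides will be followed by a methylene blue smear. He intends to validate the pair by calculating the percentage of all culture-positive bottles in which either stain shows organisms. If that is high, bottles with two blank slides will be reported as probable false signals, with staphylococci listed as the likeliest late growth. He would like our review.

Most people would begin with that same overall percentage. It is dominated by common, easily seen organisms, however, and can look excellent while one species is regularly overlooked.

This happens in adult BACTEC FX cultures stained with Gram and Wayson. Overall sensitivity is high, yet Candida albicans escapes both stains a tenth of the time or more. Wayson recovers most of the Gram-negative bacteria missed initially but only a fifth of the yeasts, and yeasts end up as about half the isolates left unseen. His bottles and second stain differ, so he needs his own figures.

The main revision is to split the validation by species. Over at least a year, he should record whether each isolate appeared on the first smear, only on the second or on neither. He should then compare each species' share of the unseen group with its share of all positives, both by isolate and by patient episode.

We recommend deleting the staphylococcal prediction, requiring subculture and reincubation, and reporting that blank smears leave candidemia possible.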